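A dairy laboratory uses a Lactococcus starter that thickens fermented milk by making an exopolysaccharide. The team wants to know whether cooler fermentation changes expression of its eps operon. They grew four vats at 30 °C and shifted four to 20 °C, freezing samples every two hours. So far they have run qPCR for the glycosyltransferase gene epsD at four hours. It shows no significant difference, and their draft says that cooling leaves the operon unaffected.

**Question 1. What does the result support?**

It supports only the statement that no change was detected in epsD at four hours. Other genes may have risen or fallen. Sharing a promoter does not guarantee a shared response, because transcription can start internally or stop early, and parts of a message can decay at different rates. Neither tight replicates nor amplification across gene junctions shows that epsD represents its neighbors. How often single markers mislead is poorly known, so the team should check its own strain.

**Question 2. What should the team measure next?**

Above all, it should measure the remaining genes across the time course. List each gene and its role, including regulation, sugar transfer, polymerization and export, and place an amplicon inside each. Start with the leftover cDNA. If resources are short, cover every role and transcription unit, include several synthesis genes, and narrow the claim.

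Compare vats at matched times through cooling and, ideally, rewarming. Measure polysaccharide per cell and a stress indicator such as growth rate alongside, remembering that both may lag behind RNA.

**Question 3. How should those data become a conclusion?**

With efficiencies near 100%, calculate each gene's ΔCq as its Cq minus the mean reference Cq. Its log2 fold change is warm ΔCq minus cool ΔCq. Plot each gene over time with confidence intervals, since an operon average could cancel opposing changes.

Fit ΔCq against gene, temperature, time and their interactions, with random effects for vat and RNA sample. Interactions containing both gene and temperature test disagreement. One significant gene beside a nonsignificant one does not. Check whether cooling shifts the Cq difference between two eps genes, which cancels reference error, and confirm surprises with another amplicon.

Report an operon-wide response only if the genes agree. Otherwise, describe each and note which follow the polysaccharide. "Unaffected" requires every gene's interval to exclude a meaningful change.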